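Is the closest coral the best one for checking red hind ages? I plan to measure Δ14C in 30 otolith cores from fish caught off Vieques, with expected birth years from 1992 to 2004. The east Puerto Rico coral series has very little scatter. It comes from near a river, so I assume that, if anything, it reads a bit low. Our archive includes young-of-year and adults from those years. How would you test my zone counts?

The usual approach is to pick a tidy nearby curve and judge its bias from the site, but that can give you the wrong sign. Freshwater can lower Δ14C, yet north Caribbean red hind mostly read below that coral. Matching cores to it makes fish too young.

Pull 8 to 10 young-of-year otoliths and adult edges covering 1992 to 2004. For edges, mill about 0.2 mm deep along the ridges beside the sulcus. Date each sample halfway through its formation, calculate its residual from the coral line, and divide the mean and its confidence limits by the absolute slope. If the coral's high values come from sampling a single colony in selected years, the gap could vary with date. Plot the residuals through time in any case.

Once you have an acceptable reference, date each core as capture year − zone count + spawning time as a year fraction + half the years the core spans. Compare summed squared residuals for unshifted ages and shifts of one, two and three years each way. A minimum at zero supports your counts, although a one-year bias could remain if a neighbouring shift nearly ties.

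Run that test against the coral only if its offset is trendless and within about a year. Otherwise, try building the reference from your archive.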